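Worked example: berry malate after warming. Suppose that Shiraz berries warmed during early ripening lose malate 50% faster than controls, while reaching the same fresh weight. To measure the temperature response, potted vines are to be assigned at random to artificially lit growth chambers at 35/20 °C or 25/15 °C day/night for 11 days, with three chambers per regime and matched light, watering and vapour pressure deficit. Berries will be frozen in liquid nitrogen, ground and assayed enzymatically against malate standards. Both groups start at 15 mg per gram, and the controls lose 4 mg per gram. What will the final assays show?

Ripening berries consume stored malate, and warmth speeds that consumption. A lower concentration could also come from dilution in larger berries, but both groups reach the same fresh weight, so dilution cannot explain a difference between them. Matched light, watering and vapour pressure deficit leave temperature as the treatment, replicated across three chambers per regime.

The controls lose 4 mg per gram over 11 days. A rate 50% faster over the same period removes 1.5 × 4 = 6 mg per gram. Subtracting each loss from the starting 15, the assays should show **about 11 mg per gram in controls and 9 mg per gram in warmed berries**, which is roughly 18% lower.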